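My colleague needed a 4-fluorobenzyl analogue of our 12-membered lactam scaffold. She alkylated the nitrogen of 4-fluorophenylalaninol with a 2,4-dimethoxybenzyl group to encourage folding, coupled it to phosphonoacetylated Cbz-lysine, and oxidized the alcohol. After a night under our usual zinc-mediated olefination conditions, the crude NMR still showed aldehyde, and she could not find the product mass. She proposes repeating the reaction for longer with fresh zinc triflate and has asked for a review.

More time is unlikely to rescue this precursor. Its dimethoxybenzyl group occupies the nitrogen next to the aldehyde, where it can prevent cyclization, probably by shielding the carbonyl. She should move it to the lysine ε-nitrogen, where it promotes closure. To do so, she should reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight, then phosphonoacetylate and couple unalkylated 4-fluorophenylalaninol. The steric explanation is unproven, so a small closure under unchanged conditions should precede scale-up.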